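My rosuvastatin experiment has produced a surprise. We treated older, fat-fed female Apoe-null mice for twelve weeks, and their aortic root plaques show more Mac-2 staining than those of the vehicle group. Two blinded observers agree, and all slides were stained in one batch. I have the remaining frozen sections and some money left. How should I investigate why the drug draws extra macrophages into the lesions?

Only a subset of plaque macrophages carries Mac-2 (galectin-3), and statins enlarge that subset's share. Advanced, untreated lesions are undercounted most, so your treated mice might actually have fewer macrophages. Both observers would miss the same unlabelled cells.

Spend the money first on CD68, and let that decide whether the total rose. Combine it with galectin-3 and DAPI on three to five sections from each mouse, scoring the plaque from edge to edge. Record f, the proportion of CD68 cells that are also galectin-3-positive, as a distinct phenotypic outcome per mouse.

The drug-to-vehicle macrophage ratio is roughly the Mac-2 ratio times f(vehicle)/f(drug). With hypothetical numbers, a Mac-2 ratio of 1.2 and fractions of 0.35 and 0.70 would give 0.6, which is a reduction. Put in your own values, purely to check the CD68 finding.

Check actin overlap as well, because smooth muscle cells can take on CD68. Pursue recruitment only if the total really increased. For now, describe your finding as greater Mac-2-positive area, with macrophage content unresolved.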